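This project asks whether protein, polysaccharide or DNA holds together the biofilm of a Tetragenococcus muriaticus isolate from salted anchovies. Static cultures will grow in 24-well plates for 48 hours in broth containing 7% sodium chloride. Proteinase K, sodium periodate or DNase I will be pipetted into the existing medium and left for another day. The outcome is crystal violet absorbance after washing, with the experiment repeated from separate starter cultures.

An analysis that looks only for losses could miss much of the response. Absorbance combines the quantity of retained film with its affinity for stain, and protease or periodate can push it upward, conceivably by relaxing the cell layer without dislodging it. Meanwhile, extracellular DNA may be the main support of a lactic acid bacterial biofilm at 48 hours, and DNase can reduce staining even in saline spent broth. These possibilities have little evidence behind them across strains, so we specify no effect sizes.

1. **Assess the matrix.** Bring biofilm and planktonic cells to the same density, extract both with cation exchange resin, and read fluorescence near 280 nm excitation and 370 nm emission. Comparable signals suggest routine surface protein, in which case protease may leave staining unchanged or increase it.

2. **Establish the baseline.** Follow staining over three days, including the time of addition. Continued accumulation means that treatment can affect new growth as well as existing film.

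3. **Match the controls.** Reproduce every stock solution without its active reagent, and prepare cell-free blanks for all conditions. Any SDS must be matched because it can bind crystal violet.

4. **Record the appearance.** Photograph wells before solubilizing the dye, noting whether the stained area has widened.

5. **Estimate the effect.** Within each experiment, calculate R = (reagent well − reagent blank)/(buffer well − buffer blank). Report two-sided confidence intervals and keep increases in the dataset.

6. **Resolve the result.** When R is below one, conclude that the target probably contributes to assembly or retention. When it is close to one, test the reagent on a known substrate in spent broth before concluding anything. When it is above one, count attached cells in duplicate wells. Equal or fewer cells indicate altered staining, while more cells indicate growth or firmer retention through washing. An increase alone will never be reported as absence of the polymer.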